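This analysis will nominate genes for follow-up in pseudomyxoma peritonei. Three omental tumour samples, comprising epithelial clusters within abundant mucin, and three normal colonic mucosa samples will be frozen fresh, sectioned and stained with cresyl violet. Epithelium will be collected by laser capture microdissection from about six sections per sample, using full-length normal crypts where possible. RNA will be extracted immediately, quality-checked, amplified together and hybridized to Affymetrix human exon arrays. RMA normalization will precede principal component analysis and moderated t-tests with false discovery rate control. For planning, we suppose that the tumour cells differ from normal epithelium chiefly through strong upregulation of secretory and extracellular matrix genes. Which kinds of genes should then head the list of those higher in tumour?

Secretory and extracellular matrix genes should head the list. Plausible examples are gel-forming mucins such as MUC5AC and MUC5B, secreted products such as TFF1 and REG4, mucin-processing factors such as AGR2, and collagens, laminins and proteoglycans. MUC2 should be abundant, although its fold change may be modest because normal goblet cells already express it strongly.

Microdissection compares epithelium with epithelium, so the ranking should reflect differences between those cells. Omental fat could distort it only if appreciable adipocyte RNA entered the captures. Here the clusters lie within mucin, apart from the fat, and are selected under the microscope. Adipocytes are also easily recognised and yield little RNA per area of section, so stray fragments are very unlikely to displace strongly upregulated tumour genes.

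We expect tumour and normal samples to separate on the first principal component. With three samples per group, large and consistent changes are the most likely to pass false discovery rate control. We will rank those genes by fold change and take the leading secretory and matrix candidates forward.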